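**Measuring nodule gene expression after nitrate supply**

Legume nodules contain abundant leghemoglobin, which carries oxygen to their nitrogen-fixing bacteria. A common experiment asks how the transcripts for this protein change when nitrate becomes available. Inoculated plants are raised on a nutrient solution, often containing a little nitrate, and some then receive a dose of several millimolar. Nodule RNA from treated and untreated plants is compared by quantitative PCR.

Omit nitrate from the growth solution and from the controls, and regard 0.5 mM as an experimental dose. This level is compatible with nodulation, but in Lotus japonicus it can lower leghemoglobin transcripts by between one third and nearly two thirds in two days. Controls that receive it conceal part of the response, particularly for the most sensitive genes.

Let inoculated plants rely on fixation for four weeks. Then expose separate groups to 0, 0.5 and either 5 or 10 mM KNO₃ for two days, including a matched KCl group. Harvest at equal age, quantify each gene individually against two stable references, and report changes from the nitrate-free value. The fraction lost at the low dose is f = 1 − (expression at 0.5 mM / expression at 0 mM). A baseline at that dose understates fold repression by a factor of 1/(1 − f).

These rough sizes apply to brief exposures in one species and do not establish losses of protein or fixation. Test other legumes or continuous feeding directly. When non-fixing plants need supplementary nitrogen, retain it and describe the comparison as low versus high nitrate.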